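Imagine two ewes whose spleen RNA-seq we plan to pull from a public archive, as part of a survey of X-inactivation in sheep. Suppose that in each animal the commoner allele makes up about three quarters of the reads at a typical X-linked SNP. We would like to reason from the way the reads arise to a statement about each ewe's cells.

As a simplifying assumption, write the odds of reading one allele as c × b. Here c is the ratio of cells expressing that copy to cells expressing the other, and b gathers every other influence. Odds of three fit c = 3 and b = 1, but equally c = 1 and b = 3. The X alone cannot separate them.

On an autosome, X-inactivation leaves c at 1, so imbalance exposes b. A small proportion of public sheep samples do show autosomal imbalance, even after reference-bias filtering.

To measure it comparably, take the two autosomes best matched to the X in size and reuse the X's calling and SNP filters. For each chromosome, fold at least ten reference fractions as x = max(r, 1 − r), then find the maximum-likelihood μ in 0.5–1 under Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

A ewe with either autosome at or above 0.60, a practical threshold, leaves the survey. For a ewe that passes, we assume no X-specific distortion and conclude that probably about three quarters of her spleen cells share an active X.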